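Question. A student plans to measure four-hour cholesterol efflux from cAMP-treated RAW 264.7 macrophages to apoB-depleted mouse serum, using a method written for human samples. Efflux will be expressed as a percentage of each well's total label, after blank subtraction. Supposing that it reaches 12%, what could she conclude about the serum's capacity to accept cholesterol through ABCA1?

Model answer. Uneven labelling is the obvious worry, but expressing efflux relative to each well's own label allows for it. More important is that the number will be judged by experience with different material. A benchmark has its source's characteristics built in, and projects them onto whatever comes next. In brain imaging, brightness norms from an older calcium indicator can make healthy animals carrying a faster one seem abnormal.

Her benchmark is human serum, where ABCA1 contributes substantially, so she risks inferring strong ABCA1 activity from efflux that mostly takes other routes.

With J774 macrophages and mouse serum, ABCA1 accounts for only about 1 point (range 0–2) of a 10–12% total, and human expectations can overstate it severalfold. A similarly small share in RAW cells is a suspicion to test. She should run the serum on cells pretreated with and without 0.3 mM cpt-cAMP for 16–18 hours, at least in triplicate, and report both blank-corrected totals and their difference. Without untreated wells, she should report total efflux and call the ABCA1 share unmeasured.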